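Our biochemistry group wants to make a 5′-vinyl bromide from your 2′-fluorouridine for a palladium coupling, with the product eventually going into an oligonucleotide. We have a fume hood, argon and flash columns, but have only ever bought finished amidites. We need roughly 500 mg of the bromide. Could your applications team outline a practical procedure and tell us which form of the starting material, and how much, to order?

We suggest ordering 10 g of 5′-O-DMT-2′-deoxy-2′-fluorouridine, so you can benzoylate N3 before freeing the 5′-hydroxyl. Otherwise, oxidation and olefination can give mostly polar material, possibly because the uracil reacts with the aldehyde. Assuming you want the E bromide, allow 15–20% overall, so 3–4 g should provide 500 mg, protecting groups included, leaving enough for a rehearsal and a repeat. If only the parent nucleoside is available, order 10 g and tritylate with DMT chloride in pyridine.

Silylate with TBDPS chloride and imidazole in DMF. Benzoylate with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. After workup, detritylate for one hour with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3 equivalents). Wash with bicarbonate, chromatograph and confirm by NMR that the imide NH is absent.

Heat the alcohol with IBX (2.5 equivalents) in acetonitrile at 85 °C for two hours behind a shield, as IBX can explode. Chill, filter and coevaporate with dry acetonitrile. Use this unstable aldehyde immediately without chromatography.

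Meanwhile, add triphenylphosphine (4 equivalents) in portions to carbon tetrabromide (2 equivalents) in dry dichloromethane at 0 °C under argon. After 30 minutes, add the aldehyde solution dropwise and stir for two hours at room temperature. Quench with bicarbonate, extract, precipitate phosphine oxide in cold ether and purify on silica with ethyl acetate in hexanes. This dibromoalkene is a good stopping point.

Treat it with dimethyl phosphite (4 equivalents) and triethylamine (2–4 equivalents) in DMF at room temperature overnight, warming if necessary. Aqueous workup and careful chromatography give mainly the E bromide, recognisable by a vinyl coupling near 14 Hz, against 7–8 Hz for Z.

Keep the TBDPS group on for the palladium coupling, then remove it with triethylamine trihydrofluoride, observing HF precautions, and make the 3′-amidite. The benzoyl comes off in the oligonucleotide's final ammonia treatment. Unless your coupling partner supplies a protected hydroxyl, this residue can only occupy the 5′ end of the oligonucleotide. As phosphitylation is particularly moisture sensitive, consider outsourcing that step, or the whole synthesis if you need it only once.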